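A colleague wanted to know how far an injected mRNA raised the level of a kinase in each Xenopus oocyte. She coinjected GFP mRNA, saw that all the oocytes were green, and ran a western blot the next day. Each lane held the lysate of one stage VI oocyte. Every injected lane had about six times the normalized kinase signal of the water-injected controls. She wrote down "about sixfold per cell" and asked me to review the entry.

Her estimate stands. A blot ratio can mislead when a lysate pools many cells, because a protein may accumulate in only a minority even though all of them express a reporter. In that situation, you stain for the protein itself and count the responders before quoting a per-cell value.

Here, each lane contains one oocyte, which is one cell. An oocyte that failed to accumulate the kinase would have appeared as a lane at the control level. She has already measured individual cells and found them alike, so she can report about sixfold per cell.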